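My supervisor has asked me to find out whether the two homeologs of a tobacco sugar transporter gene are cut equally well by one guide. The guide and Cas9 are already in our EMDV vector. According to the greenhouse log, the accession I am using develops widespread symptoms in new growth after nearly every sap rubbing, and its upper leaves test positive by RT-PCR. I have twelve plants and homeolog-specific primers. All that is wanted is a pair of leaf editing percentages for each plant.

Do I need a graft? Tobacco usually resists mechanical inoculation, and when it does I would make it the rootstock and infect it through a healed Nicotiana benthamiana scion. But the log shows that this accession reliably becomes systemically infected by rubbing, so grafting would only add weeks. I will inoculate the twelve plants directly in the insect-proof room, rinse them, and sample young leaves after symptoms spread. For each homeolog I will divide indel reads by total reads. Those percentages can be reported as they stand, because I am not predicting regenerated plants.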